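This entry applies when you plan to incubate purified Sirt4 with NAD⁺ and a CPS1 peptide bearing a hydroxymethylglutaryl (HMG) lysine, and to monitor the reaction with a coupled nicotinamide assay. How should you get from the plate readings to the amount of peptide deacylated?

Measure the deacylated peptide itself by LC-MS, in reactions matched to the plate assay. Quench at the start and end with an equal volume of 0.5% trifluoroacetic acid, calibrate with substrate and product standards, and check that the two changes balance. Include acetyl-CPS1 in both assays, where the results should coincide.

For HMG-CPS1, expect two to three nicotinamides per deacylation detected by mass spectrometry, despite its being a good substrate. Wells lacking peptide cannot correct a difference that depends on the HMG modification. Report the directly measured product as deacylation.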